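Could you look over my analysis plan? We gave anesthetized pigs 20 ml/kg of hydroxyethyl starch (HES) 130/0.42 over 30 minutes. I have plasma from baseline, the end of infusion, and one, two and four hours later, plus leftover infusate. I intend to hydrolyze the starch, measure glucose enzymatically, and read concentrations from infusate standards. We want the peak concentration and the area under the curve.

Add a total-glucose assay, because your plan will underestimate even the peak. The enzymes detect only unsubstituted glucose, and the degree of substitution (DS) rises in circulation, probably because lightly substituted starch is removed first. Most of that rise is over when a 30-minute infusion ends.

1. Digest plasma and infusate standards in hot alkali, precipitate with ethanol, hydrolyze with acid, and neutralize.
2. Assay each hydrolysate enzymatically and with o-toluidine, which also detects substituted glucose.
3. Confirm agreement in ice-cold blank plasma, spiked with infusate and processed immediately. Never use the end-of-infusion sample to check agreement or rescale either assay.
4. Take the peak and the entire curve from the o-toluidine results.
5. Calculate DS = 1 − U/T from unsubstituted glucose U and total glucose T. The infusate should give about 0.42. Test the jump from infusate to first sample separately from later drift.

Expect o-toluidine to read roughly 15–30% higher from the first post-infusion sample through four hours. That range rests on limited evidence with one product, so measure your own gap instead of applying a correction factor.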